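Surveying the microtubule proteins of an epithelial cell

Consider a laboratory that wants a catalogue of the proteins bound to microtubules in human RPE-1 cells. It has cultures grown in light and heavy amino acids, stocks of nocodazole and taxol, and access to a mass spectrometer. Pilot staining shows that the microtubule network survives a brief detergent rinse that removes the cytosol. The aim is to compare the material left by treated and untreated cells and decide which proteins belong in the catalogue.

The obvious analysis treats everything except microtubules as a fixed background. However, nuclei and other insoluble structures also stay on the dish, and the drug alters their composition. For any protein:

Measured change = gain on other retained structures − loss from microtubules.

Thus nocodazole lowers residual tubulin while raising dynein, dynactin, BICD2 and LIS1, apparently through recruitment to the nuclear envelope. Although dynein is a microtubule motor, it can serve neither as a positive control for depletion nor as a loading control.

1. Titrate nocodazole by tubulin staining, beginning at 6 µM for one hour. Some stable microtubules will persist. Prepare vehicle and taxol (6 µM, 30 minutes) cultures alongside.
2. Extract for five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. Solubilise the residue in 8 M urea.
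3. Verify that nocodazole has reduced tubulin and either EML4 or MAP4.
4. Combine labelled residues equally and obtain normalised log2(drug/vehicle) ratios across replicates. Rank by nocodazole depletion, test sliding windows of ten proteins for enrichment in microtubule annotation, and place the cut-off where ten consecutive windows lack it.
5. Examine both ends of the ranking. Depletion suggests microtubule association, whereas an increase suggests relocation, particularly if shared across a complex. Modest taxol enrichment is supportive but optional, since taxol displaces MAP4 and EB3.
6. Image candidates with and without nocodazole, in intact and extracted cells. For those that increase, inspect the nuclear rim first.

A flat or rising signal cannot exclude binding, because relocation can mask loss and weak binders wash away. The fractionation evidence rests on one human line. Envelope recruitment has independent support for dynein and LIS1 but is partly inferred for their partners, so the imaging step is needed to establish what happens in RPE-1 cells.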